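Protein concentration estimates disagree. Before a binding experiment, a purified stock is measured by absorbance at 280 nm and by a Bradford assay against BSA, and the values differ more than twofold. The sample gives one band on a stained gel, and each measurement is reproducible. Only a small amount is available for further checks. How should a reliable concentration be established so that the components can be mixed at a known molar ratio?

I would trust the A280, provided it uses the extinction coefficient calculated from the exact construct and the spectrum is clean. Bradford response depends heavily on basic and aromatic residues, and BSA responds unusually strongly, so a reproducible twofold error is quite possible.

Spin the stock, scan from 240 to 340 nm against matched buffer, and recover the sample from the cuvette. Then check the following:

- An A260/A280 near 0.6 indicates clean protein. Much higher suggests nucleic acid or nucleotide, invisible on a protein gel. Remove nucleic acid with nuclease and ion exchange, or correct for a bound cofactor.
- Absorbance at 320 to 340 nm indicates scattering. Clarify further or subtract the extrapolated baseline.
- Without tryptophan, A280 is weak and easily biased. Use A205 with a calculated coefficient after dilution into a transparent buffer.
- Detergent can distort Bradford, while imidazole and oxidized DTT can raise A280. Test the buffer alone in both assays.

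If the spectrum is clean, confirm with one reading in 6 M guanidinium chloride, which should agree within about 10%. If doubt remains, send roughly 10 µg for amino acid analysis and use that result to calibrate future readings.

Measure the partner the same way. These methods give total protein, so if the active ratio matters, titrate one against the other at concentrations well above the Kd.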